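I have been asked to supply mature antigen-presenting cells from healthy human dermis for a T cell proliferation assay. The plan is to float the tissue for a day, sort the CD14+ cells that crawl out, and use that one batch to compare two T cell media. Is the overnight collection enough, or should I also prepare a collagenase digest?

First I need to establish whether anything gets compared across isolation methods. If it did, I would worry, since CD14+ emigrants can be essentially the CD1c+ subset while digests also contain CD1c− cells, and that difference can pass for maturation. Labs disagree and direct evidence is thin, so I would check what left my own tissue. But both media get the same batch here, and I only need mature emigrants. Their composition cannot differ between my conditions at the start. I will collect by migration alone and skip the digest.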